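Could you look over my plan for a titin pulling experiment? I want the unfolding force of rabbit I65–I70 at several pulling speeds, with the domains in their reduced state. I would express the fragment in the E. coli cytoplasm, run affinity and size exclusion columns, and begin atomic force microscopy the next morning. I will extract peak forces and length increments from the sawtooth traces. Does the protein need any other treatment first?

No, your preparation is enough. Extra chemistry becomes necessary with this fragment when someone wants disulfides between its buried cysteines. Peroxide alone makes few of those bonds, so that job takes copper together with peroxide. You want reduced domains, and that is how I65–I70 comes out of a fresh purification from the E. coli cytoplasm.

Run the two columns as planned, collect the monomer peak, confirm its purity on a gel, and keep it cold overnight. In the morning, calibrate the cantilever and deposit the protein as you normally would.

Select traces with the regular sawtooth of a single molecule, and fit successive peaks with the worm-like chain model. Expect the length increments of fully unfolding immunoglobulin domains. Leave out the last peak, which marks detachment. Interleave the speeds through the session so that drift does not masquerade as a speed effect, and plot unfolding force against the logarithm of speed.

Keep your schedule and pull the fresh protein with no further treatment.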